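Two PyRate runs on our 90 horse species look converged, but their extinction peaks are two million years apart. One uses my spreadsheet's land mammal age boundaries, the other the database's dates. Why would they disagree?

Most likely the two timescales put the same event at different dates. Many horse occurrences are dated only to a land mammal age or subdivision, and PyRate draws their ages within the limits you supply. Move a boundary and a whole cluster of last appearances moves with it, however well the chains converge.

I'd check the possibilities in this order:

1. The boundaries differ. List the species that die out at each peak and compare their youngest occurrences between files. If the same species are offset by about two million years, you have your answer. Apply one published calibration throughout, keeping direct dates for localities that have them.

2. The resolution differs. One file may say just Hemphillian where the other specifies a subdivision, which can broaden and shift a peak. Compare the widths of the age ranges and use the narrowest defensible ones.

3. The peak is loosely dated. With only 90 species, one random draw of ages can move it. Run 10 to 20 age replicates per version, combine each set separately and compare the shift times with -plotRJ. Broad overlap means there is little real disagreement.

If the offset survives and both timescales are defensible, report the peak by land mammal age and give both dates. That uncertainty matters most if you're matching it to a climate or vegetation event.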